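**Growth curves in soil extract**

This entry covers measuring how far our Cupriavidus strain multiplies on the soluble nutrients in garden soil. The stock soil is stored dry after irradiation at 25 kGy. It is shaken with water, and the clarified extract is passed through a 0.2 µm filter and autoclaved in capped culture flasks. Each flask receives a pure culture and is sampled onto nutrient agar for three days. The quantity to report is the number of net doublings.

Count the colonies as the inoculant. Nonselective counts can mislead when irradiated soil is itself rewetted and incubated, because organisms that survived the dose may regrow and appear on the plates. Here the extract is filtered and then autoclaved in its flask, so those organisms do not reach the culture. No survivor testing or additional sterilization is needed.

1. Wash the cells before inoculating replicate flasks, because carried-over broth would support growth that the extract alone could not.
2. Mix and plate immediately. This gives N0, the starting count actually recovered.
3. Sample aseptically until the counts level off, so that the final value represents the plateau. Carry the usual medium blank to catch handling errors.
4. Count plates bearing 30 to 300 colonies, since sparse plates are imprecise and crowded ones undercount.
5. Convert to colony-forming units per mL, so that all dilutions share one basis.
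6. Report log2(N/N0), where N is the plateau count. Call the result net doublings, because it reflects both division and death.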